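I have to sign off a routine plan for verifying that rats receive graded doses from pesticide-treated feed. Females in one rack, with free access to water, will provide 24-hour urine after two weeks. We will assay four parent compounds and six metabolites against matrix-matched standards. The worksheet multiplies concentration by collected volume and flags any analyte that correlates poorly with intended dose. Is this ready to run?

The worksheet applies one correction to everything without asking how much there is to correct. Where a design has already steadied the unwanted variable, such a step can contribute mostly its own error.

Our housing and day-long collections probably steady dilution, while the recorded volume depends on how much urine misses the tube. Lipophilic parents may hardly respond to flow anyway. Correlations could fall, and I might blame perfectly good feed.

Under these conditions, conversion to amount can weaken the dose relationship for most of a panel. Even polar metabolites may lose, or gain just 0.01 to 0.06 in R².

I will have the flags based on concentration before signing. After checking volume for a dose trend, we will fit both measures in the same rats and bootstrap animals within dose groups. An analyte moves to amount only if the interval for its R² difference convincingly favours the change.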